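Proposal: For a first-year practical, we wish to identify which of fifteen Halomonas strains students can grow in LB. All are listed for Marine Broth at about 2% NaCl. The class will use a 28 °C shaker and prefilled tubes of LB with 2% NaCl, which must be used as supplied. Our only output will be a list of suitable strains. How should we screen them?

Review: You are carrying a salt level from one base medium into another, and an organism's requirements can move with such a change. Halomonas often needs more NaCl in LB, so some of these strains may fail at 2% although they would grow at 8%. That misleads anyone who takes failure to mean a missing nutrient or an inability to use any LB.

Your question, though, concerns one unalterable recipe. A strain that needs more salt is just as unsuitable for those tubes as one that needs a mineral, so a salt series could not change your list.

Screen directly in the class tubes at 28 °C, with replicates and the usual Marine Broth viability control. Read them after the interval the students will have, confirm positives by subculture, and list those strains as growing in LB with 2% NaCl.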